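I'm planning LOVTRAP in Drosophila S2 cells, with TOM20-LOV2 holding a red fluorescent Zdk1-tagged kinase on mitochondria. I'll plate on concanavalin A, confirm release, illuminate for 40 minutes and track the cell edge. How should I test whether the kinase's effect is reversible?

You're verifying the first half of a cycle and relying on the second. Early checks flatter a system whose later needs go untested, much as thawed stem cells can pass a next-day viability stain and then stop growing. Release is your viability stain. If rebinding fails afterwards, a reversible effect could look permanent.

In human cells, that anchor recaptures Zdk1-GEF-H1 poorly despite rapid LOV2 reversion, probably because it aggregates. Your system may differ, so pilot the whole 40-minute exposure plus half an hour of darkness. Check each cell for clumps, mitochondrial return and bleach-corrected cytosolic signal back at baseline.

If recapture is complete, carry on. Otherwise, try moxBFP flanked by coiled-coil linkers between TOM20 and LOV2. Even that recovers GEF-H1 in only about half of cells after long exposures, so record at least double, judge reversibility only in recapturing cells, and report exclusions.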